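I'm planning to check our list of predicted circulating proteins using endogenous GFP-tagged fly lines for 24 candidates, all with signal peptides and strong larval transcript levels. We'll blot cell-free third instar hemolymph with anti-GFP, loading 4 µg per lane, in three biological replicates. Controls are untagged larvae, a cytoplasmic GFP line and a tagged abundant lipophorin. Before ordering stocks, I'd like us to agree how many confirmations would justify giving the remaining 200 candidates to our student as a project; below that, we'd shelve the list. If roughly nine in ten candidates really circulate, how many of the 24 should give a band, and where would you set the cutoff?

Nine in ten of 24 is about 22, but that is the number circulating. The number giving a band also depends on how many are abundant enough to see. Third instar hemolymph contains tens of micrograms of protein per microliter, mostly storage proteins and lipophorin, so 4 µg represents roughly a tenth of a microliter. If the blot detects 10 to 100 pg of a fusion, the protein must circulate at around 0.1 to 1 µg per milliliter. Many signaling proteins could fall well below that, and strong transcription does not guarantee accumulation when the source tissue is small or clearance is fast.

Your controls would not reveal this. Untagged larvae identify nonspecific bands, and cytoplasmic GFP reports cell leakage, so false positives are reasonably covered. Lipophorin, however, is so abundant that it would show up on a very insensitive blot. All three controls could behave perfectly while only a handful of candidates appeared, and three replicates would repeat the same misses. Tags may also disrupt secretion or be cleaved off, which lowers the yield further.

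The consequences for a cutoff are large. If you detect 80% of true circulating proteins, a list that is 90% correct gives about 17 bands. If you detect 25%, the same list gives about five, which is also what a poor list would give in a sensitive assay. The stated facts therefore support no single expected count, and a threshold near 20 risks shelving a good list.

I would hold off on both the cutoff and the 24 stocks. First run your protocol on about eight endogenously tagged proteins known to circulate at low to moderate levels. If nearly all appear, order the candidates, expect roughly 17 to 20 bands, and use about 14 as the cutoff. If several are missed, switch to GFP immunoprecipitation from a larger hemolymph pool, and let missing bands count against the list only once the method recovers those known proteins.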